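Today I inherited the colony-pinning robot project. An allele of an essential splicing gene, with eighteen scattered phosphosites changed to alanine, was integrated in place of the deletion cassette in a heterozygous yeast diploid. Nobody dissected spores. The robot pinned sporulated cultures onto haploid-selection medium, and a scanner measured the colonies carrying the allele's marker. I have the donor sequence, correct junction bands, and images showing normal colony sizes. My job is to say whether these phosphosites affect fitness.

I should purify single haploids from several independent transformants and sequence the whole gene from their genomic DNA before scoring any images. The robot follows a marker, and junction bands only show where that marker sits. The intact homolog in the diploid offered a wild-type template that could have removed some alanines. Bulk selection would hide the problem well, since dead spores go unseen while partial mutants can fill the spot. I have no reliable rate for such losses, so the reads must settle it.

First, I will inspect all eighteen codons, taking extra care near the donor's ends and far from its marker. Double peaks in a purified isolate would suggest an additional wild-type copy.

Second, I will dissect some tetrads by hand, looking for four live spores and 2:2 marker segregation. Where marked spores die, I will sequence the parent's integrated allele, which could be the intact mutant.

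Third, I will relabel the array with the actual genotypes. Missing substitutions count as untested, and their loss is no proof of importance.

Fourth, if the losses recur, I will avoid integration by carrying the full allele and its own promoter on a centromeric plasmid. I will sporulate the transformed deletion diploid, select haploids with both deletion and plasmid, and resequence. Because copy number varies, the comparison colonies must carry the wild-type gene on that vector.

Fifth, I will blot at least three independent samples, calculate shifted signal over total signal for the protein, and divide by the wild-type ratio from the same gel. This is only a proxy for phosphorylation, and some shift may persist.

Finally, I will examine splicing kinetics, localization, and backgrounds with parallel pathways disabled, since colony size can miss small defects. Normal growth will then show that phosphorylation at the confirmed sites is dispensable on these plates, leaving unmapped sites open.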